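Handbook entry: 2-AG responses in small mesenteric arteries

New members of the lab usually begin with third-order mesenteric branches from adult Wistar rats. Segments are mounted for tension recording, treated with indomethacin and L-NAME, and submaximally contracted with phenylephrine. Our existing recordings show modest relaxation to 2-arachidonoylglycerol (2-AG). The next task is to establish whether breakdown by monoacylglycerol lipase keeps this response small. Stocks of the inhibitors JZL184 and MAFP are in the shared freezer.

These recordings arise as a fall from phenylephrine-induced tension, so anything that weakens the contraction gets counted as relaxation.

1. **Pretreat with 300 nM JZL184 or 30 nM MAFP for 40 minutes.** Both bind covalently, so inhibition builds with time. The 1–10 µM customary in cell work can relax the artery directly and imitate potentiation. Topping up phenylephrine does not remove this confound.
2. **Before collecting curves, run inhibitor alone beside vehicle.** Watch contracted segments for a whole curve's duration and dilute the inhibitor if it lowers tone. The exact threshold is poorly documented.
3. **Add 2-AG cumulatively from 1 nM to 10 µM.** To normalize segments, calculate relaxation as 100 × (contracted − current tension)/(contracted − baseline tension).
4. **Compare pEC50 values only if curves plateau.** Otherwise use areas under the curves, because the maximum is unknown.
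5. **Test both inhibitors, and repeat with anandamide.** MAFP also blocks other hydrolases, and an unchanged anandamide response supports specificity.
6. **If nothing shifts, incubate longer or verify inhibition first.** Raising the concentration puts tone at risk.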